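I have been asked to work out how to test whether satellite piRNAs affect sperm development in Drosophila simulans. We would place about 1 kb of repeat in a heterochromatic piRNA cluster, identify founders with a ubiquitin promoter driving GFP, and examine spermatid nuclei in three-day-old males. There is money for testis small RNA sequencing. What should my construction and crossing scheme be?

I am really making two changes at that site: adding a sequence, and adding a powerful euchromatic promoter. Where an RNA's function depends on how it is produced, the second change might cancel the first. Transcripts could be processed or delivered differently and still turn up in a library.

In D. melanogaster, a marker left in a cluster can conceal an insert's effect although its small RNAs are elevated. That rests on a single construct and the explanation is conjecture, so for another promoter in another species I have only a suspicion. But if the ubiquitin cassette behaves likewise, I will see plentiful reads and normal nuclei, and write off RNAs that matter. Dissecting more males would not expose the error.

So I won't interpret a null until the marker is out. I will put loxP on either side of it, validate founders, introduce Cre, keep GFP-negative chromosomes and breed Cre away. PCR must show the repeat still present and the cassette absent. Parental, marked and excised lines then get matched backgrounds, sequencing and cytology. Masking should appear as a phenotype confined to the excised line.

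I also want to raise the RNAs from their native array. Losing Kipferl might do it, but I will count that as support only after replicated sequencing shows a rise in testes of the very simulans genotype I examine.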